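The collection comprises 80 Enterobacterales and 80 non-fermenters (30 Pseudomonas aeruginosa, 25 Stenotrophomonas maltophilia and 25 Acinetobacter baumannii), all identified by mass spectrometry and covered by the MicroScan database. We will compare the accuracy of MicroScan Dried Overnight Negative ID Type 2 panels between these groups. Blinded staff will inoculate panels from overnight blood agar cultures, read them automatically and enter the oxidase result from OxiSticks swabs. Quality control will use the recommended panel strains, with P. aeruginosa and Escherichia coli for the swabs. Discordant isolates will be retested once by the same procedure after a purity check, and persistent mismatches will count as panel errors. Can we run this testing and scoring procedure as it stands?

I am scoring a species call, which passes from colony to inoculum to well reactions to database, with a hand-entered oxidase result joining along the way. Mixed growth is covered by the purity check, missing taxa by the stated database coverage, and reader expectation by blinding and automated reading.

The oxidase result, though, comes from outside the panel. If it is wrong, the software can turn a correct set of well reactions into the wrong name. Would that affect both groups equally? Probably not. Enterobacterales give many positive reactions, while non-fermenters give fewer, so their identification leans more on oxidase.

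Could the entry be misleading? P. aeruginosa should be strongly positive and A. baumannii negative. S. maltophilia is conventionally treated as negative, but it can give weak or delayed colour, depending on strain, medium and reagent. A swab could also collect some blood agar with the growth. I don't know how these isolates behave with OxiSticks, but they make up 25 of the 80 non-fermenters. If just eight were miscalled, that group's accuracy would fall by ten percentage points.

Would the safeguards catch it? P. aeruginosa and E. coli show that the swabs separate a strong positive from a clean negative, so both could pass. The retest uses the same medium and swab, so I would expect a systematic error to recur and then be charged to the panel. That would fairly describe the combined workflow, but it could create a group difference that the wells did not cause.

I would keep the testing but change the scoring before starting. For each discordant isolate, a blinded reader should repeat oxidase by an independent, strictly timed method from blood-free, non-selective agar. Where the result differs, I would recompute the identification from the original well readings and report the mismatches this resolves as oxidase-related, separately from panel errors.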